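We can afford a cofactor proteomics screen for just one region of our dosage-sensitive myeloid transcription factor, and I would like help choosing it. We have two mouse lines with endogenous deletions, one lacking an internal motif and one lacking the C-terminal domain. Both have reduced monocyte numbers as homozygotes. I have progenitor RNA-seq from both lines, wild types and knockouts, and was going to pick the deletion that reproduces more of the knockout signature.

Hold the ranking until you know how much protein each line makes. One deletion might leave abundance alone while the other doubles or triples it. That excess can cover part of the functional loss despite low monocyte counts, sending your screen after the less important region.

1. Cross carriers of each deletion to your null carriers now. A quarter of the pups should be deletion-over-null, with wild-type and null-heterozygous littermates as controls.
2. Stain equivalent progenitor stages with one antibody whose epitope survives both deletions. Using geometric mean intensities, take R = (mutant − knockout)/(wild type − knockout).
3. For each deletion separately, select the one-copy or two-copy genotype that puts R closest to one, and sequence it alongside wild type. The choice may differ between lines.
4. Count monocytes in all groups. A defect that deepens as mutant protein falls, while null heterozygotes stay nearly normal, points to compensation.
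5. Rank the selected genotypes, treating any that still overexpresses as a possible underestimate. List knockout-only genes separately, because they may reflect earlier arrest or retained functions.

I am extrapolating from one B cell factor, so your staining must establish whether either line behaves this way.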